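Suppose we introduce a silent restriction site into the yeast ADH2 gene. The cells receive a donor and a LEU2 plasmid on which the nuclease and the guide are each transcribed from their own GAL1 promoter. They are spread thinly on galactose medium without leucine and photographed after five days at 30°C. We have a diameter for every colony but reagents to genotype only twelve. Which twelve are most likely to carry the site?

Follow two founding cells. One keeps its plasmid intact, pays for nuclease expression and repair, and builds a small colony that is often edited. In the other, the GAL1 copies recombine early, presumably disabling editing while sparing LEU2, and growth proceeds freely.

If a fraction r of a size class lost the machinery before editing, and intact plasmids edit with probability e, that class's edited fraction is roughly p = e(1 − r). Large colonies have higher r and hence lower p, even for a silent change. Therefore, choose twelve small colonies, digest PCR products primed outside the donor arms, and sequence the positives.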